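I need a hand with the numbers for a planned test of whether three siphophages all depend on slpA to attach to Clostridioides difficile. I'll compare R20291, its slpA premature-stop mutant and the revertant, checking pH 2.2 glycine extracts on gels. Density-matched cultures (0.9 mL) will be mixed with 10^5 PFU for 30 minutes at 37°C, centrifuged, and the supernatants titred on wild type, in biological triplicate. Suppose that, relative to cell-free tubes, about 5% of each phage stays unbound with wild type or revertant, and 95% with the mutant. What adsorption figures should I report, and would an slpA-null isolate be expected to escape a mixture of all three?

Your cell-free tubes account for losses to plastic and incubation, and titring everything on wild type keeps plating efficiency constant. They don't account for progeny released by infected cells, but 30 minutes is probably too short for much of that. Any release would understate wild-type binding and couldn't plausibly create this contrast.

The mutant also differs by more than one protein, since losing the S-layer disturbs other surface components. Attachment could therefore fail indirectly. That would require the disturbance to remove almost all access for all three phages, which is less likely than their binding the dominant surface protein. Either way, attachment depends on slpA, and the revertant argues strongly against an unrelated mutation. The distinction matters only if you claim direct binding to SlpA.

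Report adsorption as 100 minus the percentage unbound: about 95% for wild type and revertant, and about 5% for the mutant, for each phage at 30 minutes. Give the replicate spread, as 5% is probably indistinguishable from zero by plaque counting. Yes, an slpA-null isolate should escape the mixture, because one mutation removes attachment for all three. Spotting the mixture on the mutant would confirm that, although escape may carry a substantial fitness cost.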